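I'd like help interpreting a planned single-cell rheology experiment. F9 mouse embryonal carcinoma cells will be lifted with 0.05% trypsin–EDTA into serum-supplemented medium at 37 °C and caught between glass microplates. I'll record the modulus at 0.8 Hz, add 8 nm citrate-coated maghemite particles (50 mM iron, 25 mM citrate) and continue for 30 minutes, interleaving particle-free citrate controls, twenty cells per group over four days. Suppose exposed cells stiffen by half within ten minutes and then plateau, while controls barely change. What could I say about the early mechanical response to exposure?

Let's put rough numbers on what the cell meets. An 8 nm maghemite particle holds about 10,000 iron atoms, so we have around 5 µM particles, occupying under 0.1% of the volume. Dispersed at that level, they add negligible drag on the plates. Once mixed, they diffuse across a cell's width in seconds and are far too plentiful to run out. Surface binding and early endocytosis take minutes, which fits the response.

Our first concern is citrate. At 25 mM, it overwhelms the medium's roughly 2 to 3 mM calcium and magnesium, and its sodium salt could add roughly 70 to 100 mOsm. Either could alter mechanics, but our controls experience both and barely change. Could the particles adsorb enough to spoil that match? With about 200 nm² each and one or two citrates per nm², they hold only around 1 to 2 mM. Both groups therefore have a similar large excess. The controls also cover time spent between the plates.

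Our second concern is that trypsin and rounding change uptake relative to attached cultures. They may alter the amount and rate, but these particles adsorb largely nonspecifically, without needing a particular trypsin-sensitive receptor. Both groups are detached alike, so even a twofold uptake difference would affect extrapolation to attached cells without undoing this comparison.

We can say that exposure to these particles stiffens freshly detached F9 cells by about 50% at 0.8 Hz within ten minutes, relative to citrate controls, and that the increase persists to 30 minutes in this medium. That is a sound description of the early response. It leaves open whether surface binding or internalisation triggers it, and the mechanical plateau need not mean that uptake has stopped.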